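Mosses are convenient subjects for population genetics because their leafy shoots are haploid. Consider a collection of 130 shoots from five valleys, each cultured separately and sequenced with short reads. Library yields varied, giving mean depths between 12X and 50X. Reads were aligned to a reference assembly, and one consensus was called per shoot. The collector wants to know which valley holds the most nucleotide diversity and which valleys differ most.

The most important decision is which shoots to include. Shallow genomes look artificially similar, probably because divergent reads map poorly and callers favor the reference base. This happens even when the consensus is nearly complete.

Keeping only positions called in almost every shoot seems fair, but variable positions fail most often, and each shoot adds another chance of failure. The depth trend may then fade because most variation has gone. Proceed as follows instead.

1. Clean each genome separately. Start by excluding reads below mapping quality 20, calls below quality 30, heterozygous calls, positions within 5 bp of indels, and long tracts shared with relatives.
2. Calculate each pair's distance as differences divided by sites called in both, counting invariant sites.
3. Plot each shoot's depth against its distance to the reference and its mean distance to a fixed panel. The panel should be about equally related to all valleys, so that ancestry cannot imitate depth.
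4. Retain shoots above the depth where the curve levels off.
5. For each chromosome, average their distances within valleys for π and between valleys for Dxy.
6. Where fewer than two shoots qualify, report relative diversity. Divide that valley's π by the π of similar-depth shoots from one well-sampled valley, over the same regions.
7. Plot again. If the remaining trend rivals the valley differences, one correction is to multiply distances by f(standard depth)/f(observed depth), where f is the fitted curve.
8. Test any completeness requirement by tightening it gradually while tracking polymorphic sites, π and reference distance. Falling per-site values reveal selective loss of variation.
9. Recalculate without any admixed tracts or inverted chromosomes.

The evidence for this procedure is narrow, so derive the cutoff from your own plot. If all genomes are shallow, use genotype likelihoods. Even deep genomes may miss variation, making comparisons safer than absolute values.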